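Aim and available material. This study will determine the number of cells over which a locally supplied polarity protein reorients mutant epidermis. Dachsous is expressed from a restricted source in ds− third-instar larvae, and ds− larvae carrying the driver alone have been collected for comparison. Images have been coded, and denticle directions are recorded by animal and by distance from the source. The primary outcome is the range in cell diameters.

Both existing groups retain Fat, so neither reveals what the transgene does when signalling is impossible. Distant cells can shift under that condition, which would inflate a two-group estimate. We will therefore add ft− larvae with the same driver and construct, plus a separate ft− driver-only baseline, because the mutants differ in resting polarity. At each distance we will estimate (ds− expressing − ds− baseline) − (ft− expressing − ft− baseline), assuming comparable nonspecific effects. A distance will count only when the confidence interval across larvae supports an excess shift toward the source and intervening cells also respond.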